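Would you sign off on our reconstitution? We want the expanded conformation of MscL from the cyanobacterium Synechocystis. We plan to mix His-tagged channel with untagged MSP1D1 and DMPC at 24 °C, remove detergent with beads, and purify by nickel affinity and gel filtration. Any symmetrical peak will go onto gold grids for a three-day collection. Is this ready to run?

One step rests on an untested transfer: you expect a lipid to do in a small particle what it does in a continuous membrane. Thin bilayers favor flattened channels in liposomes. Once a protein belt sets the area, however, the number of lipids trapped inside may matter more than their length.

Your belt is MSP1D1, and your only push toward expansion is DMPC's thinness in bulk. Closed channels can give a perfectly symmetrical peak, so nothing would warn you before you spent three days collecting the resting structure.

With the E. coli protein, bulk thickness is a misleading guide. DMPC discs leave it closed, even after cooling below that lipid's melting point, whereas the longer DSPC, which melts near 55 °C, yields flattened, expanded particles. The mechanism is unproven, and I can only suspect that your channel will follow suit.

I would make two changes. First, add DSPC and a DOPC control, each near 1:1:80 channel:scaffold:lipid. Incubate for 40 minutes at room temperature and leave on beads overnight at 4 °C. Resist warming the DSPC assembly or adding lipid to raise the yield, since either might weaken the effect, although this is untested. Second, spin-label a tolerant site on a moving helix and screen all three lipids by DEER. Give the microscope time to a condition that, in repeat preparations, overlaps the simulated closed distribution less than the control does.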